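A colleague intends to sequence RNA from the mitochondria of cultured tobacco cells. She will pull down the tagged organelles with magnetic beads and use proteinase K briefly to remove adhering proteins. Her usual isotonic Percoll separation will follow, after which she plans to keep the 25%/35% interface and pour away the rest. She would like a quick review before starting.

Most people would go straight to the customary interface, perhaps checking a little above it for organelles lightened by digestion. That reasoning fails for bead-purified Acanthamoeba mitochondria. A short exposure to proteinase K sends their main band down from 25%/35% to 35%/50%, with both membranes appearing intact by electron microscopy. Whether tobacco mitochondria respond likewise is not established, but if they do, she would pour away most of her sample.

I recommend a pilot on one divided preparation. Only one half should receive enzyme, while both get the same warm incubation, solutions and centrifugation. She should run them on matching isotonic 25/35/50% gradients, so that anything passing through the 35% layer is caught on the 50%. After inspecting the undisturbed tubes, she should save each interface separately and compare how a matrix marker, such as fumarase, is shared between them. A low band should not be written off as broken organelles.

The sequencing can then go ahead from the interface where the digested half's marker is concentrated.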